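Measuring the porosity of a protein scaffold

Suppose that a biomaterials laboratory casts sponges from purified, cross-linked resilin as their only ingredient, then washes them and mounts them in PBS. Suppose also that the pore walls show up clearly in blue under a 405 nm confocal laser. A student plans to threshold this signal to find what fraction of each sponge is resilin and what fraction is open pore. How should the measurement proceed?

The student can take the blue signal as resilin. That reading becomes unsafe when another blue-emitting material shares the specimen. In the pleural arches of adult froghoppers and planthoppers, for example, chitinous cuticle fluoresces blue at 405 nm, and resilin is stained with Acridine Orange to tell the two apart. These sponges contain only resilin, with buffer in the pores. There is no cuticle to mistake for it, and a stain would add nothing to its identification.

The ordinary procedure therefore applies.

1. Keep the sponge immersed in PBS, since drying changes its dimensions. Use spacers so that the coverslip does not compress it, and remove trapped air.
2. Choose a water-immersion objective, and set the pixel size and section spacing finely enough to resolve the thinnest walls.
3. Excite at 405 nm and collect the blue emission. Set the power and gain so that the walls are bright without saturating the detector.
4. Record a field of buffer at identical settings to measure the background.
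5. Collect stacks at several positions chosen in advance, away from cut edges. Limit the depth to the range over which the walls remain distinct, so that dim walls are not scored as pores.
6. Subtract the background and apply one thresholding rule to every stack. Overlay the resulting mask on the raw sections to confirm that it follows the walls.
7. Divide the number of wall voxels by the total number of voxels analysed. This gives the fraction occupied by hydrated resilin, and porosity is one minus that fraction. If walls occupy a quarter of the voxels, for instance, the porosity is 75%.

Average the positions within each sponge, treat separately cast sponges as the replicates, and report porosity directly from the unstained blue stacks.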